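Read a DNA footprint hastily, and you may score a band as an exposed guanine when it comes from aminoallyl-dU. This thymine substitute is cleaved, for unknown reasons, by treatments aimed at guanine and adenine. More generally, a modified building block may react under conditions that its parent tolerates.

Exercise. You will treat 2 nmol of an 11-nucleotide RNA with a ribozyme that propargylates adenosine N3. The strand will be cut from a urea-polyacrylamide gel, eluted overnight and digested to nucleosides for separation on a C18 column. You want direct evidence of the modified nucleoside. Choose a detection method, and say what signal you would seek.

Solution. A workup familiar from normal molecules is being applied to an altered one. The alteration may open up new reactions, so that what reaches the detector differs from what was made. Propargylated adenosine corresponds to the thymine substitute, and gel purification to the footprinting treatment, although no shared mechanism is implied. There the error is an extra signal. Here it is a missing one, and a successful reaction could be scored as a failure.

The RNA gains 38 Da on propargylation but retains only 28 Da after purification. Water is thought to open the ring, giving a +56 formamide that goes on to deformylate. Methyl and allyl adducts leave mixtures, whereas propargyl appears to convert fully. The aminoimidazole product seems to absorb poorly at 260 nm and can co-elute with guanosine, so choose positive-mode LC-MS. Seek m/z 296.13, and also extract 324.13 for the formamide and 306.12 for the intact adduct, expecting little or none of either. Reserve some undigested RNA, and confirm its surviving alkyne by a biotin azide click and gel shift.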